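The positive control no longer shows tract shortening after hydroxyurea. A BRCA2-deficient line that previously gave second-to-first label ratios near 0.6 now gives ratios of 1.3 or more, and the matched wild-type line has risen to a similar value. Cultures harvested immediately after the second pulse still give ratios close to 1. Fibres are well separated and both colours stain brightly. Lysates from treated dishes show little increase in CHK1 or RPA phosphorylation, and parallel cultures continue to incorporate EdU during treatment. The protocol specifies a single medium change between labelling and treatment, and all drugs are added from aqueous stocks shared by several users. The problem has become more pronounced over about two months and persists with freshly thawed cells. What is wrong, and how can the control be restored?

The hydroxyurea stock has almost certainly lost activity. HU decomposes in water, which fits the gradual decline, weak checkpoint signalling and continued EdU incorporation. Incomplete washout probably compounds this: a single medium change leaves enough second label for unstalled forks to keep extending their tracts, pushing the ratio above 1 in both lines.

Correct both in the next run:

- Replace the shared stock. Dissolve HU powder on the day at 1 M (76 mg/ml in water) and dilute 1:250 for 4 mM. Use a new bottle if the powder is old, caked or has been exposed to moisture.
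- After the second pulse, wash three times with warm PBS or medium, then immediately add warm medium already containing HU.
- Remake any other shared drug solutions used in the assay, since their age and handling are also uncertain.

Before spending time on fibres, compare no drug, old stock and fresh HU in wild-type cells for two hours, adding 10 µM EdU for the last 20 to 30 minutes. Fresh HU should nearly abolish EdU incorporation and strongly induce CHK1 Ser345 phosphorylation, while the old stock should do little. If both fail, check the dilution and try a different lot of powder.

Then repeat the assay in both lines with 4 mM HU for five hours, or the conditions that previously worked. Expect a ratio near 1 in wild-type cells and near 0.6 in the BRCA2-deficient line, with shortening largely prevented by 50 µM mirin.

If arrest is restored but ratios remain above 1, label is probably still carrying over, so use larger washes containing HU. Only if the wild type returns to 1 and the deficient line still fails to shorten is it worth checking its identity and BRCA2 status.

To prevent a recurrence, store the powder desiccated and let the bottle reach room temperature before opening. Tell the other users, and repeat experiments that relied on this stock over at least the past two months.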